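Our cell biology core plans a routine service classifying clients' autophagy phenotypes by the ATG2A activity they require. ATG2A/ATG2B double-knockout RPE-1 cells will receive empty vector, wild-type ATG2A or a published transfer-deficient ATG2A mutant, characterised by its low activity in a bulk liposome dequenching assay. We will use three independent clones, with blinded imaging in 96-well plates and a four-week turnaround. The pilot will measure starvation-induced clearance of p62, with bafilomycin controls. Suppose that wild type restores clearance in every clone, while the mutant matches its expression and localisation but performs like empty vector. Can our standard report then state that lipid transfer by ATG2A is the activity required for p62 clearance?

I can set aside the ordinary rescue problems fairly quickly. Three independent clones make a clonal quirk unlikely, the double knockout removes compensation by ATG2B, and bafilomycin ties p62 loss to lysosomal turnover. Matched expression and localisation argue against an absent or misdirected protein. So the mutation destroys something that clearance needs.

To name that something, I need the mutant to have lost lipid transfer while keeping its other activities. What does the dequenching assay establish? Fluorescence rises when labelled lipids are diluted into unlabelled membrane. For a simple soluble carrier moving lipid between stable vesicles, that is a reasonable measure of transfer. But ATG2A also binds and tethers membranes, and its bulk transfer rate depends on doing so. A mutant that bridges liposomes poorly could give a low signal with a perfectly usable lipid groove. Fusion or hemifusion can also contribute to dequenching. The published label therefore doesn't tell me which step failed.

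Does normal localisation rescue the inference? I don't think so. ATG2A could reach the right site through one end or a partner protein while failing to engage the second membrane, and plate imaging wouldn't resolve that. Nor would it show that interactions with ATG9A, WIPI4 and ATG8 proteins are intact. A tethering defect would predict both the weak dequenching and the failed rescue, in every clone. The original characterisation may include controls for this, but none is given here.

Lipid transfer is a very plausible explanation, given ATG2A's long hydrophobic channel. Yet the service promises to distinguish among its activities, and this comparison can't do that. There is a real risk of labelling tethering or scaffolding defects as transfer defects in report after report.

I would run the pilot but have the report say that clearance requires ATG2A function disrupted by this mutation, consistent with a role for lipid transfer. Before using the stronger wording, I would require a one-time validation that the mutant retains tethering and partner binding, and loses transfer between equally tethered liposomes with fusion excluded.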